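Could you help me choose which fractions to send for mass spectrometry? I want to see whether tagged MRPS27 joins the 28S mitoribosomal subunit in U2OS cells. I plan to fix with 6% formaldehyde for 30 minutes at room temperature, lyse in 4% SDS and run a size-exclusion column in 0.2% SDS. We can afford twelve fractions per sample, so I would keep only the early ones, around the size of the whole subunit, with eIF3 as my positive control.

Change the extraction before you choose fractions. In U2OS cells prepared that way, 28S proteins appear only as monomers and elute late. Your early window would miss MRPS27 whether or not the tagged protein assembles. Meanwhile eIF3 would look reassuring, because it survives the same treatment.

Here is the plan I recommend.

1. Harvest tagged and parental cells without fixation, and extract them in cold native buffer with no SDS.
2. Separate the extracts on a size-exclusion column equilibrated in native buffer. The 28S subunit resolves well as a complex under these conditions.
3. Collect the whole run, and immunoblot across it for two endogenous subunits, such as MRPS22 and MRPS35. Their shared early peak locates the particle.
4. Blot the same fractions for the tag. Coelution with that peak supports incorporation.

If you later use fixation for another target, first confirm that its own subunit shifts to high mass on a blot of fixed versus unfixed SDS lysate, with crosslinks unreversed. For this project, spread your twelve fractions across the native 28S peak and its flanks.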